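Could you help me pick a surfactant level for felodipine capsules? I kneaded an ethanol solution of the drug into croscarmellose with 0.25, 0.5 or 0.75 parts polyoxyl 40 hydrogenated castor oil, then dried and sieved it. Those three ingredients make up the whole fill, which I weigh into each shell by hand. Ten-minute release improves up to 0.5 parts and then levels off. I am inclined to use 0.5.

Your fill contains no microcrystalline cellulose, so you can read that plateau as usual. When a drug solution dries with that filler, release may fall or rise, however good the solubility looks. Findings vary between laboratories, so you would then check cellulose added after drying against cellulose added beforehand and a dry blend.

Here the drug already sits on the superdisintegrant alone, leaving no filler order to investigate. Take 0.5 parts, the lowest level on the plateau, confirm it with a repeat batch, and proceed to content uniformity and stability testing.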